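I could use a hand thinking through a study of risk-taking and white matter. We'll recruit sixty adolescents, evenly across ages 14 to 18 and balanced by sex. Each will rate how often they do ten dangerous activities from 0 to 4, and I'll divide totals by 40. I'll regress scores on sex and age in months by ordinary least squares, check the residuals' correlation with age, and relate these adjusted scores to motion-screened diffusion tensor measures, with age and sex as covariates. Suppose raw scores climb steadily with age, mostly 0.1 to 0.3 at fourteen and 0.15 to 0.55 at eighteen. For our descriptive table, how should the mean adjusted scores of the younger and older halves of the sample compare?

An adjusted score here is a residual, the amount by which someone's reported risk-taking exceeds or falls short of the prediction for their age and sex. Ordinary least squares with an intercept forces these residuals to average zero and to have zero linear correlation with age. The planned correlation check will therefore return zero whether or not the model is good, and whether or not risk-taking has anything to do with white matter. It confirms only the arithmetic.

The widening scatter deserves consideration, since the range doubles from about 0.2 at fourteen to 0.4 at eighteen. Unequal variance affects precision and conventional standard errors, but it does not bias the fitted line. Older participants will have larger residuals in both directions, without a systematically higher mean. Robust standard errors are sensible for the later diffusion analysis, but the descriptive means need no correction.

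Curvature in the age trend could also leave structure that a zero correlation conceals. To separate the halves appreciably, however, it would need to resemble a marked step or S-shape, because a simple bow largely cancels within each half. A steady climb, from roughly 0.20 to 0.35, gives little reason to expect that. With a residual standard deviation of roughly 0.08, chance differences between the halves after removing the trend should be around 0.01 to 0.02.

Both halves should therefore have mean adjusted scores of approximately zero, probably within about 0.01 of it on the 0 to 1 scale. With thirty people in each, the two means will be exactly equal and opposite, and either could be the positive one. The older half should show a larger standard deviation and a higher raw mean. The table should note that the similar adjusted means follow from the adjustment itself.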